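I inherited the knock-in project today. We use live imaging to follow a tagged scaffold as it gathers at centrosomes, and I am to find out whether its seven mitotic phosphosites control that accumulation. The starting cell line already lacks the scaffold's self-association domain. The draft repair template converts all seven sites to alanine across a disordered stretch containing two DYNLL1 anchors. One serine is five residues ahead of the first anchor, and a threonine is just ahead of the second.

What would a dim centrosome tell me? It could mean missing phosphate, but it could also mean that I had damaged the strands DYNLL1 holds. Each runs for about eight residues, so even that serine may contribute. Two mild defects could add up, and this line has no self-association to compensate.

I will therefore mark off both anchors, at least five residues upstream and a little downstream, counting doubtful positions as inside. My main template will change only the sites beyond those marks. Three more alleles will carry the serine change alone, the threonine change alone, and both. I must keep the serine change out of the threonine-only template.

I will image these beside the starting line and an anchor-disabled derivative, and quantify DYNLL1 binding with and without kinase activation, watching for partial losses. The flanking effect is inferred from little evidence, so I should also compare unphosphorylated wild-type and mutant fragments. A difference there cannot come from phosphate. If my main allele accumulates normally, I can call its removed sites dispensable for accumulation, but it tells me nothing about those I kept.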